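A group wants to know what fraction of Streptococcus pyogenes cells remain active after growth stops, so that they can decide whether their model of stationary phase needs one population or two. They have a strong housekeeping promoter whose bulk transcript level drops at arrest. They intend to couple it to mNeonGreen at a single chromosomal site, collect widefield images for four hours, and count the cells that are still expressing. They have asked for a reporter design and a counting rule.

The count depends on what sets a cell's brightness. Let F be reporter concentration, s its synthesis rate, μ the growth rate and k the decay rate. Then dF/dt = s − (μ + k)F.

When growth and synthesis both stop, F(t) = F(0)exp(−kt). Untagged mNeonGreen has a half-life of roughly half a day, so silent cells would still look active. An ssrA degradation tag raises k.

During steady growth, however, F = s/(μ + k), so tagging also costs brightness. With hourly doubling, this predicts that the customary ASV tag should retain about two-thirds of untagged brightness. In S. pyogenes the prediction fails for unknown reasons, and single-copy ASV cells are almost invisible. Active cells would then be counted as silent.

Observed visibility must therefore come first, followed by the mildest tag that decays enough. LDD, often assumed stable, stays visible and has a half-life near three hours. This gives the procedure.

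1. Encode codon-optimized mNeonGreen, the species' full ssrA tag with its last three residues changed to LDD, and a stop. Integrate untagged and promoterless controls at the same site.
2. Use RPMI-based defined medium, a 100× objective and roughly 300 ms exposures. Confirm that growing cells clearly exceed promoterless cells, since the evidence for this choice covers only one strain and promoter.
3. Add 100 µg/mL spectinomycin to susceptible exponential cells, alongside a water control. Subtract background and calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k.
4. Image during growth, at arrest and hourly. At unchanged k, silent cells retain about half their signal after three hours, so visibility alone does not establish activity.
5. Block another aliquot at arrest, when decay may differ. Count untreated cells above a high percentile of this time-matched distribution, then subtract the fraction expected there by chance.

That excess estimates the detectably active fraction. A uniform upward shift would not by itself justify two populations.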